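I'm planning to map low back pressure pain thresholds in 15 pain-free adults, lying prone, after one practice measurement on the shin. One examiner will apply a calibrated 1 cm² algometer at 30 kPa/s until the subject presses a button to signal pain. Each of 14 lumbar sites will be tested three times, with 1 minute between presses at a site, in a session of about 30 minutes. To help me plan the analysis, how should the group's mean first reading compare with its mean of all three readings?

The comparison depends on whether taking one reading changes the next. The probe, besides measuring pressure, compresses skin and muscle and briefly activates nociceptors, which could sensitize the spot or habituate the subject. However, each press stops at the first sensation of pain, and a minute is long compared with the few seconds over which temporal summation operates. Three such presses should leave little carryover in healthy tissue.

The size needed also matters. If the second and third readings both shifted by 5%, the mean of three would move by only about 3%, because it includes the first. A 10% gap would require both later readings to shift by 15% consistently across the group, which is unlikely with this spacing.

The button adds reaction time, worth roughly 10 kPa at 30 kPa/s, but it adds this to every trial. Unfamiliarity could affect the earliest presses, although the shin practice reduces this and any remainder is diluted across 14 sites. Lying prone for half an hour supports the trunk and should cause little drift.

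The remaining handling issue is timing. At roughly 15 seconds per press, 42 presses plus 28 idle one-minute waits would take nearly 40 minutes. Testing other sites during the waits fits the session and preserves at least a minute of recovery.

The group's mean first reading should therefore be very close to its mean of all three, probably within a few percent as a rough estimate, with no important systematic difference. Individual first readings will be noisier, so the mean of three is a sensible primary measure. The paired difference, with its confidence interval and limits of agreement, will show how well a single reading could substitute.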